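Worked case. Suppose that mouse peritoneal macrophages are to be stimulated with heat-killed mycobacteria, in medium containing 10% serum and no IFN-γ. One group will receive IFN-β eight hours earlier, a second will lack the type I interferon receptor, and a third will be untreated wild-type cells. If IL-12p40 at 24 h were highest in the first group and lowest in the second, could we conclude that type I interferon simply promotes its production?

Begin by placing each manipulation on a timeline. One supplies a signal well before the stimulus, and the other removes sensitivity to it throughout. Neither supplies extra signal as the response starts. This omission matters because a messenger may condition resting cells to respond strongly, yet restrain cells that are already responding.

The pretreated and knockout groups would thus seem to confirm each other while leaving untested the condition most likely to disagree. Calling interferon a simple promoter could conceal substantial inhibition.

That is the position with marrow-derived macrophages and live M. tuberculosis. IFN-β given 8–12 h early raises IL-12p40 and TNF-α, despite raising IL-10, and receptor deletion lowers all three. Nevertheless, IFN-β given at infection removes about two thirds of the IL-12p40 and also lowers TNF-α. The three interventions need separate predictions. Why pretreatment enhances output is unsettled, and the pattern can only be suspected for peritoneal cells and killed bacteria.

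Limit the conclusion, therefore, to the two interventions tested. To go further, add IFN-β to wild-type wells 12, 8, 4, 2 and 0 h before one shared stimulation, holding washes constant. Plot each result as a ratio to stimulation alone, and use independent repeats to see whether the curve crosses one.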